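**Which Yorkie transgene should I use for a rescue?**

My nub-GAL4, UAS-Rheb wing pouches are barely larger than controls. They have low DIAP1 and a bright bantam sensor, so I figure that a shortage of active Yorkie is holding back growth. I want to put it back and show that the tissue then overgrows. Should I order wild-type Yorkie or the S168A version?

**Accepted answer**

Either could enlarge the pouch without proving your model, because extra Yorkie drives growth anyway. First find out whether any activity is missing. Rheb can reduce both of your markers with Yorkie apparently unaffected.

Check fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer, using yki RNAi to show what a decrease looks like. Settle disagreements with Yorkie ChIP against IgG, unrelated-locus and knockdown controls. Don't substitute a nuclear stain or phospho-S168 blot. When TOR is inhibited, for instance, both suggest activation even as binding and transcription fall.

If the reporters are steady, design the rescue around survival. Stain for active caspase, then supply DIAP1, bantam, or both, at levels that cause no overgrowth without Rheb. If death was hiding growth, expect a substantial enlargement, perhaps around double with both, though your driver may differ.

That would show that these survival factors limit growth, without implicating Yorkie. The case for a bypass is still thin, so your own reporter crosses are worth the wait.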